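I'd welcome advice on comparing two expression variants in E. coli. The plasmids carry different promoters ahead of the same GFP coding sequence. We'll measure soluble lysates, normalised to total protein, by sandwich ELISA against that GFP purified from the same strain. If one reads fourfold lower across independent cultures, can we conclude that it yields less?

Unequal growth would be most people's worry, but normalising to total protein allows for differences in biomass.

Two variants sharing a standard does resemble a risky arrangement, in which a detector suited to one form undercounts another. Genome software does this when it finds dispersed repeats but overlooks long tandem arrays. Sandwich ELISAs can misread protein variants about fourfold even with similar antibody affinities, possibly because capture alters the detection epitope.

That requires the measured molecules to differ. Your variation lies in the promoter, so both samples and the standard contain the same protein from the same host.

Yes, you could conclude that it yields less soluble GFP per milligram of protein. Use your single curve and choose the higher producer.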